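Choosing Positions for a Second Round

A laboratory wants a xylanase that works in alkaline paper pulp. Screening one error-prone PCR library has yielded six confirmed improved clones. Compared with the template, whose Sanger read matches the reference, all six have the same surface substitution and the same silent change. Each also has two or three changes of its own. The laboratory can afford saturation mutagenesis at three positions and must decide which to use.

The silent change is the revealing detail. Its constant pairing with the surface substitution suggests that all six clones share an ancestor. A template variant below roughly 15–20% can escape Sanger detection, then dominate the library after an amplification or cloning bottleneck. Its descendants gain different mutations and look like separate discoveries. Ranking positions by recurrence could therefore spend a third of the budget on an irrelevant site.

Before ordering primers, plate the saved, unscreened library with selection for the plasmid alone, and sequence about four random colonies. Estimate starting frequencies from these clones, since the template cannot supply them. If they also carry the surface substitution, classify it as probable background. If they lack it, it is unlikely to have dominated, although a claim of enrichment needs more reads.

Draw candidate positions from the remaining changes, favoring those that cluster or have similar chemistry. Test each candidate, and the shared substitution, singly against a clonally purified, verified parent in fresh cells. Retest failures together with the shared change, then saturate the three best-supported positions.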